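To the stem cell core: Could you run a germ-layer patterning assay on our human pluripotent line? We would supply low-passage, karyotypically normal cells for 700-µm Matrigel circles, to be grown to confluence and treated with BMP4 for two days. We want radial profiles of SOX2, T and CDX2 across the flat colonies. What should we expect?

Reply: People usually worry about chromosomal drift in culture, but your passage history and karyotype are reassuring.

Since your readout is staining alone, we also considered whether it is standing in for something harder to achieve. A healthy appearance can hide a later failure, as when retroviral cores stay intact in a test tube yet make little DNA. On micropatterns, that trouble arises when SB431542/CHIR99021 is used to raise central protrusions. Those islands must be induced half covered or more but before filling, because confluent ones mostly give domes whose markers still look right.

Yours is a flat BMP4 assay, for which confluence is the normal starting condition and the rings are the result itself. We'll induce full discs and image from above as requested. Expect SOX2 centrally, a surrounding band of T, and CDX2 at the rim.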